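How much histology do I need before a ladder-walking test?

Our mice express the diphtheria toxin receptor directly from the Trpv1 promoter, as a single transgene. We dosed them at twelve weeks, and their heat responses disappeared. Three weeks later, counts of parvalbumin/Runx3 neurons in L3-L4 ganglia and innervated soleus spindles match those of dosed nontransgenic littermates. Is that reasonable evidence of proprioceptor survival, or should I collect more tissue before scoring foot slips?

Yes, that is reasonable evidence, and you can start the ladder test.

Lumbar and leg samples become misleading when an ablation follows a cell's developmental history. A subset of proprioceptors serving back muscles expresses Trpv1 before birth. Constitutive Trpv1-Cre can permanently switch on a receptor in those cells, leaving them vulnerable even when dosing waits until adulthood. With that design, you would also need thoracic ganglia, back muscle and the median motor column.

Your receptor, however, comes straight from the Trpv1 promoter, with no recombination step to preserve a record of embryonic expression. Dosing at twelve weeks targets cells in which the promoter is active at that age. The brief prenatal expression therefore gives you no reason to expect a hidden loss confined to the trunk.

Report neurons per ganglion and absolute numbers of innervated spindles, treating each mouse as one replicate. Describe the transgene and the age at dosing in your methods so that readers can see how cells were targeted, and then score foot slips as planned.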